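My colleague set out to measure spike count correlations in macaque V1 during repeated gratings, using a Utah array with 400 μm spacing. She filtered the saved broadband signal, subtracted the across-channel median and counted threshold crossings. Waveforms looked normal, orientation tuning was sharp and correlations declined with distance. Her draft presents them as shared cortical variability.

The draft may credit neurons with correlation caused by shared background voltage, which can survive median subtraction and pass all her checks. She should compare coincidences within ±0.5 ms with chance, the partner's rate times 1 ms. Given widespread excess, she should ZCA-whiten across channels, mark events beyond 3σ, and re-estimate the covariance from the unwhitened voltage without them. She should then whiten the full recording using that covariance and detect again, starting at −6σ. Evidence for this remedy is thin, so she must confirm that the excess disappears while rates hold.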